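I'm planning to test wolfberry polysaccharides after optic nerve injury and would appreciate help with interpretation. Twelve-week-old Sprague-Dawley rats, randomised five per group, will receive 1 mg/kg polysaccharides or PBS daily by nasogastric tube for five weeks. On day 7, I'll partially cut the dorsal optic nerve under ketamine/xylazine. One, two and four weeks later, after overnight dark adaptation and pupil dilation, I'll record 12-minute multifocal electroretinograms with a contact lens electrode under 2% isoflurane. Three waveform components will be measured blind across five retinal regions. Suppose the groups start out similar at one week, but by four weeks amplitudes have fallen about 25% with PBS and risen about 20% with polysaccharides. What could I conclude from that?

My first thought is whether the sessions themselves could move the amplitudes. Isoflurane depth, body temperature and electrode contact can plausibly shift a recording by 10–20%, while three weeks of ageing should do little in young adult rats. But both groups share these influences. Starting from similar values, they end at 0.75 and 1.20, a ratio of 1.6, and common drift cannot open that gap. I would need a large technical bias tracking treatment, which is unlikely with randomised animals recorded in mixed order. Drift could shift both trajectories, so I trust their separation more than the exact fall or rise.

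I also wonder whether the polysaccharides simply enlarge retinal responses. At the first recording, the rats have already had two weeks of dosing and the groups are still similar, which argues against a prompt, general boost, although a slower one remains possible. That recording is also after injury, so a 20% rise could be partial recovery and need not mean better than normal function. Since much of the multifocal signal comes from photoreceptors and bipolar cells, it cannot by itself establish ganglion cell survival.

I would conclude that, provided the divergence is consistent across rats, polysaccharide treatment begun before injury improves retinal electrical responses by four weeks compared with PBS. That is consistent with functional protection or recovery. To extend the claim to ganglion cell rescue, I would add regional RBPMS cell counts and treated sham animals, and to claim benefit as a post-injury therapy, I would start dosing after the cut.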